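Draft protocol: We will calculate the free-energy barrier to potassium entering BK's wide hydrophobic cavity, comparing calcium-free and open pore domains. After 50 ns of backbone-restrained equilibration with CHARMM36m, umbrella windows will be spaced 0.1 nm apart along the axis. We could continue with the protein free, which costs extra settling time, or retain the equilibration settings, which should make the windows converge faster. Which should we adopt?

Comments: The faster option gains its speed by shutting out slow structural changes. That is a poor trade whenever one of those changes produces the quantity being calculated, since the calculation converges with the contribution missing.

Here the obstacle to the ion is loss of water from the cavity. Drying depends on the inner helices moving together and rotating hydrophobic residues into the pore, which side-chain flexibility alone does not allow. With the backbone held, potassium would travel through a well-hydrated cavity, so expect an underestimated barrier and two misleadingly similar profiles.

Take the first option, because retained backbone restraints can make closed BK look open.

1. After the 50 ns filling stage, lift all protein position restraints in both systems.
2. Run at least 200 ns at zero voltage, extending until cavity water, opposing Cα distances and side-chain orientations are steady.
3. Confirm that compaction is slight, reproducible and confined to the calcium-free pore, with its tetramer intact.
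4. Seed the windows from relaxed frames, bias only the ion's position relative to the filter, and label the profiles as those of the relaxed conformations.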